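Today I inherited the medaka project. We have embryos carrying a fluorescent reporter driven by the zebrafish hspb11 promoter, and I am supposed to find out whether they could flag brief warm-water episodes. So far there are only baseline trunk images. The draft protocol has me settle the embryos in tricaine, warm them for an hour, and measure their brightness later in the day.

I need them moving during that hour. In zebrafish, mild heat apparently drives this reporter through overactive muscle, and tricaine during warming removes the response. Following the draft could make me reject a working sensor.

I don't know whether medaka behave likewise, so I'll compare warmed and unwarmed embryos, each with and without tricaine, at 20–30 per group. I'll watch for increased twitching and immobilize the awake groups only for imaging, initially 4–5 hours later. If the warmed-to-unwarmed fluorescence ratio rises only without tricaine, the same caution applies here.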